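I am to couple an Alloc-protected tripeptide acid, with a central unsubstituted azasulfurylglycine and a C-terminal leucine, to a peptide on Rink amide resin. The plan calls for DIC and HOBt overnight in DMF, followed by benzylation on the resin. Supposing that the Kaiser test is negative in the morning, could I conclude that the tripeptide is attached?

I would be exposing an unusual molecule to reactive conditions and assuming that only one group responds. Such conditions act on whatever is susceptible, so the intended form dwindles while relatives appear. Analysts meet this with a brominated pollutant: extraction from sediment promotes its conversion, probably by rearrangement, into a second form, and measuring only the expected peak understates recovery.

My reactive step is acid activation. The analogy cannot tell me the product, but this kind of fragment is known to break, delivering only its N-terminal residue to the resin. Loss of the proton on the sulfonyl-bound hydrazide nitrogen is probably responsible. Around four fifths of the product can be shortened, though the evidence covers one peptide family. Either product consumes the amine, so a negative test could have me benzylating mostly useless resin.

I will keep Alloc and protect that nitrogen at the tert-butyl ester stage, using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). After ester cleavage with TFA, I will couple and examine a cleaved sample by LC-MS, looking for a deletion 207 Da below the unsubstituted target. Once intact chains are confirmed and leftover amines capped, I can remove Fmoc with piperidine and benzylate.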